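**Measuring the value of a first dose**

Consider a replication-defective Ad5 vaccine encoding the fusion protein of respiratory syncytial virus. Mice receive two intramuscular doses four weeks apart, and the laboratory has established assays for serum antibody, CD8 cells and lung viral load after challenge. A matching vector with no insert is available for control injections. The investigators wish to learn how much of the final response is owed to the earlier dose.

The choice of reference group matters most. Compare twice-vaccinated mice (A) with mice given buffer followed by vaccine (B). Empty vector followed by vaccine (C) seems a closer match, but it induces immunity to Ad5, which commonly diminishes or eliminates antibody and CD8 responses to the subsequent dose. Using C as the reference thus tends to inflate the benefit.

Run all three on one schedule, at the same dose and route, alongside a buffer-only challenge baseline. With group means on a log scale:

**(A − B) = (A − C) + (C − B)**

In words, the total benefit equals the antigen's contribution plus the vector's effect. Give C − B its own two-sided confidence interval for antibody, T cells and lung virus, because these need not move together. Verify exposure by anti-Ad5 serology, and remember that undetectable virus in two groups does not prove equal protection.

Suppression is not universal, and laboratories differ. Antibodies to fiber-displayed epitopes or Friend virus antigens can increase, in which case C understates the benefit. Determine the direction in each new system.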